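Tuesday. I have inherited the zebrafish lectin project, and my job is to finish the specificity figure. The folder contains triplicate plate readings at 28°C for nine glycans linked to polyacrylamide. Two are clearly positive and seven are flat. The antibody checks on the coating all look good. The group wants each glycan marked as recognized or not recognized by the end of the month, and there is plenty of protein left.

The obvious move is to repeat the plate and mark seven negatives. But if the polymer presents a ligand badly, I will just miss it again. Those antibodies tell me nothing certain about what my lectin can reach.

So I need all nine on albumin too, coated beside the polyacrylamide versions, each with its own sugar-free blank. I'll run 28°C and 4°C, then try cells transfected with the relevant glycosyltransferases against vector controls. Where carriers disagree, I'll plot both. I'll mark binding undetectable only when everything stays flat and the controls behave.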